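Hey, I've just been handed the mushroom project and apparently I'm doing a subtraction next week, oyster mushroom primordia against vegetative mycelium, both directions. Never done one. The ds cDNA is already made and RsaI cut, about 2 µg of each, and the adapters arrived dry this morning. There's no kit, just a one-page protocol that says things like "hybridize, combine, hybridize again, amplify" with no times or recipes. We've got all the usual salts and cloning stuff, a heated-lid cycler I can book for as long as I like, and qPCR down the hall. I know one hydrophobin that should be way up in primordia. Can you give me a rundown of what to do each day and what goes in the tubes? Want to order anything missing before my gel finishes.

Order any missing PEG 8000, HEPES, mineral oil, T4 ligase, non-hot-start Taq, outer and nested adapter primers, and hydrophobin and housekeeping qPCR primers. Check that both adapters include both strands.

1. Monday, anneal each adapter at 10 µM by cooling slowly from 95 °C. Concentrate cDNAs to 300 ng/µl. Ligate 100 ng of each separately to each adapter (2 µM, 10 µl), overnight at 16 °C. Pool 2 µl of each freshly assembled pair as unsubtracted controls.
2. Tuesday, heat-inactivate. Mix 1.5 µl of each ligation with 1.5 µl opposite, unligated cDNA (driver) and 1 µl 4× buffer (200 mM HEPES pH 8.3, 2 M NaCl, 0.08 mM EDTA, 40% PEG). Under oil, give 98 °C for 90 seconds, then 68 °C for 8 hours.
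3. That evening, combine each pair without remelting, adding 100 ng freshly denatured driver in 1× buffer. Hold at 68 °C overnight.
4. Wednesday, add 200 µl of 20 mM HEPES, 50 mM NaCl, 0.2 mM EDTA. Amplify 1 µl with the outer primer, starting with the essential 75 °C, five-minute fill-in, then 27 cycles of 94/66/72 °C for 30/30/90 seconds. Dilute tenfold and run 12 nested cycles, annealing at 68 °C.
5. Thursday, compare with unsubtracted product by qPCR, using amplicons without RsaI sites. Clone if housekeeping falls at least five cycles behind and hydrophobin rises in the primordia library.

If enrichment is weak, try a 45-hour first hybridization at 5% final PEG, then 24 hours at 15% (add a quarter volume of 55% stock on combining). Without extra PEG to restart annealing, going that long can leave nothing amplifiable. The best time may differ for mushroom, so run the 8-hour version alongside.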